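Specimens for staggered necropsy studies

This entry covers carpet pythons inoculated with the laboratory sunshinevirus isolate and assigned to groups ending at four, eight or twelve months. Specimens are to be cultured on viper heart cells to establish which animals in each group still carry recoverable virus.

Culture swabs during life, and liver and kidney at necropsy. Brain, although most consistently damaged, yields nothing in routine culture at these stages.

1. Swab mouth and cloaca weekly into 3 mL of sterile phosphate-buffered saline. Begin early, because recovery is established through roughly eight months.
2. Choose swabs with high qPCR loads, because these yield virus.
3. Filter at 0.45 µm to limit contamination. Neither selection nor filtration has been tested against omitting it.
4. Culture liver and kidney, pooled or individually, because they often succeed.
5. Record negatives as "not recovered", because culture misses some infections.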